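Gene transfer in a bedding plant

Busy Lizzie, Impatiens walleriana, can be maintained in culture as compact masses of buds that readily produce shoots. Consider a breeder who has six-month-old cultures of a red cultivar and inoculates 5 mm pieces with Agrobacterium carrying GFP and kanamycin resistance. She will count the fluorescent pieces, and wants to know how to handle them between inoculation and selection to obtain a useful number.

The length of co-culture is a compromise between gene transfer and bacterial overgrowth. The familiar compromise of two or three days yields almost nothing in this material. With six or seven days, something under a third of the pieces can be expected to fluoresce. Why they need so long is unknown.

Withholding water makes the wait practical, since nearly dry paper limits bacterial growth on these buds for up to ten days. The breeder should therefore drain the pieces and place ten in an agar-free 100 mm dish, on filter paper bearing about 40 µL of inoculation medium. They remain there for six days in darkness at 24°C, under watch for drying and overgrowth. They then pass directly to multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Stable integration must be confirmed later in rooted plants.

Because this timing has little independent confirmation, a new cultivar warrants a replicated series of three, five, six, seven and nine days, scored at a common time after inoculation. The shortest period giving nearly full expression and healthy regeneration is preferred.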